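Why might a seawater sample yield so few bacteria? A fibrous cartridge installed to stop bigger plankton can intercept many of them, despite its generous rating, probably within its tangled layers. A membrane with clean-cut holes passes them. Devices with the same job can discard different things.

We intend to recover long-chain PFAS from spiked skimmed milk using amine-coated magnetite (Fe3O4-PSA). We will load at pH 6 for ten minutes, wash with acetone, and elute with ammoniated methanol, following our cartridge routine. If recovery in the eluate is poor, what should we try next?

A cleanup has been transferred to a new material, where it may remove the target and depress the yield.

| Seawater | Milk |
|---|---|
| Bacteria | PFAS |
| Trusted membrane | Weak anion-exchange cartridge |
| Substitute filter | Magnetic particles |
| Cells caught upstream | PFAS in the acetone |

Poor recovery could be misread as incomplete elution, prompting a futile increase in ammonia.

Look in the wash. On these particles, plain acetone is an eluent, and base probably finds only what it left behind. Repeat the run with 2 mL of acetone and 30 seconds of sonication. Measure every fraction, adding labelled standards after elution so that losses stay visible. The acetone should contain most of the spike, and is the fraction to submit, in fluoropolymer-free containers.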